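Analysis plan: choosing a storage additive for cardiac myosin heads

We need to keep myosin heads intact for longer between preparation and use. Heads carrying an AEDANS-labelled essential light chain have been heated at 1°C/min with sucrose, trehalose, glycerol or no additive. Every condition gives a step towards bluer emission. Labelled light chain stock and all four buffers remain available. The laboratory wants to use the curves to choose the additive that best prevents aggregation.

Measure the free labelled light chain before ranking any additive. It can emit further to the blue than the bound chain, so these steps may report release as the regulatory domain melts, and ranking them as aggregation could select the wrong additive. In each buffer, we will compare unheated free and bound spectra, then heat the free chain at 1°C/min. If it is bluer and has no step, we will treat the midpoints as probable measures of light chain retention. Protection against aggregation will be judged separately by light scattering.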